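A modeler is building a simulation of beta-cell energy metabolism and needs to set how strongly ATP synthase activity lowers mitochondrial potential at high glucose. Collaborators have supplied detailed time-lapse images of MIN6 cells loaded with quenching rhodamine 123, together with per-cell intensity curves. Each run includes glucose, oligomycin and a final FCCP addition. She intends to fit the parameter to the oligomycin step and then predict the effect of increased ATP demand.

The fit needs an observable that follows potential, so start from the sources of light. Let c be cytosolic dye concentration, which falls as mitochondria polarize. A cell emits F = ac + m, where a is a constant and m is quenched mitochondrial fluorescence.

Treating m as fixed gives an inferred concentration change of ΔF/a = Δc + Δm/a. The error, relative to c, is therefore (m/ac)(Δm/m). Because m/ac is at least ten, any fractional mitochondrial dimming is magnified tenfold or more. Oligomycin can cause such dimming at constant potential, and the fit would attribute it to ATP synthase, distorting every later prediction.

A mitochondria-free nucleus instead emits n = bc, with b constant, so n/n₀ = c/c₀. Locate such regions by spatially high-pass filtering the frames and taking their maximum across time. Calculate n/n₀ from the background-subtracted originals, and verify that FCCP increases it. Follow m separately in the filtered frames.

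If m and F drop while n does not, there is no demonstrated hyperpolarization to fit. Do not set ATP synthesis to zero, since potential may simply be near its ceiling. Nuclear data are semiquantitative, so fitting millivolts requires calibrated, nonquenching TMRM measurements.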